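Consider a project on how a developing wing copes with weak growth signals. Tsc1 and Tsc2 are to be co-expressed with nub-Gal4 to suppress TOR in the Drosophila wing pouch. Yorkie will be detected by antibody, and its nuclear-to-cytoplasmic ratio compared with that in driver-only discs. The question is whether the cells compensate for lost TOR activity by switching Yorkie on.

The ratio will rise, but it cannot answer this question. In pouch cells short of TOR activity, Yorkie accumulates in nuclei while expression of its targets decreases. A phospho-S168 measurement is no safeguard, because that signal falls and also suggests activation. Instead, quantify fj-lacZ and 2B2C-lacZ in three genotypes raised at one temperature: driver alone, Tsc1 with Tsc2, and Yorkie RNAi. The knockdown establishes which reporters can register a loss of Yorkie. When those reporters also decline under TOR suppression, conclude that Yorkie output is reduced, however bright the nuclei appear.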